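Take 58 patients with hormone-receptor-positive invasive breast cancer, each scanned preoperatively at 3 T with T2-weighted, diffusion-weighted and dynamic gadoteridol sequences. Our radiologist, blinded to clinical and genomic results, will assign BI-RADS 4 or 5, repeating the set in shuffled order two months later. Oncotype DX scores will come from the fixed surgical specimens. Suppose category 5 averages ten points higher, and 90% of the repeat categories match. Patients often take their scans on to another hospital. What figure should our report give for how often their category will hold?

The 90% match, about 52 of 58 patients, tells us how often one radiologist agrees with their own earlier reading. When a patient takes the scans elsewhere, the images stay the same but the reader changes. The line between BI-RADS 4 and 5 depends on how a reader weighs margins, enhancement and kinetics, and someone can apply a personal threshold very consistently while a colleague draws it elsewhere. Shuffling and waiting two months reduce recall, but leave that threshold intact. We would expect agreement between hospitals to be lower, by an amount these data cannot reveal. The ten-point Oncotype difference does not help, because it too rests on our reader's categories.

To get the figure, we would need several outside radiologists to read the same scans independently, with the same blinding. Until then, we should report 90% only as within-reader agreement (95% confidence interval roughly 79–96%), alongside kappa, and state that we have no estimate of how often a category will hold at another hospital.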